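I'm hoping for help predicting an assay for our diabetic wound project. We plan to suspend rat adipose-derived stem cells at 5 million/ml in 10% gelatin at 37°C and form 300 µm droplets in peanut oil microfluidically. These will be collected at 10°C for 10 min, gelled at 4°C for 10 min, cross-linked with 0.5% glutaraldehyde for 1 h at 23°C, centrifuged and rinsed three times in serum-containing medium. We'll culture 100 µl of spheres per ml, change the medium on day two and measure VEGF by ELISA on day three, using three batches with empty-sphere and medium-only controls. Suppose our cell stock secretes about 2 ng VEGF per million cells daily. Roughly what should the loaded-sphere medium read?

With healthy cells, you would have 0.5 million per ml, giving roughly 1 ng/ml in the day after the medium change. But will they survive fabrication? Brief oil contact and chilling are usually tolerable. The glutaraldehyde is not: 0.5% is about 50 mM, a fixative concentration, and it will penetrate 300 µm spheres within minutes. After an hour, essentially all the cells will be fixed, and serum rinses cannot revive them. Any pre-existing VEGF will largely be cross-linked or washed away. Switch to a gentler cross-linker, such as microbial transglutaminase, and confirm survival by live/dead staining. As written, expect essentially no VEGF above your empty-sphere and medium-only controls.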